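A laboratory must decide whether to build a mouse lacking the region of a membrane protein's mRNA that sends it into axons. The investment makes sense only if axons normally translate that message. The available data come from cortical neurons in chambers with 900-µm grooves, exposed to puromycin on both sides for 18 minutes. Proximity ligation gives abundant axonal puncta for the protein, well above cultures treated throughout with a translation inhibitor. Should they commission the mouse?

The decision depends on what contributes to an axonal count. Let L be signal made locally, C be signal arising from puromycin on the somatic side, and B be background. With both sides labelled, the density is approximately

D = L + C + B.

Inhibiting translation everywhere removes L and C together. The existing comparison therefore measures L + C, whereas the mouse is justified only by L.

Can C be assumed to be zero? Travelling 900 µm in 1,080 seconds requires about 0.83 µm/s, which fast transport achieves. Somatic output is also so large that a small exported share could matter. The terms must be separated experimentally.

1. Apply puromycin only to axons and verify that cell bodies remain virtually unlabelled. This removes C, leaving A = L + B. Labelled cell bodies mean that isolation failed and the equation does not hold.
2. Apply it only to the somatic side of sister chambers and verify labelling there. Their axons give S = C + B.
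3. Inhibit translation in axons before an axonal pulse to obtain B.
4. Treat axons alone with target siRNA for about 24 hours. A should fall if the puncta represent the intended protein.

For these densities to be comparable, use identical pulses, lower volume on the treated side and immediate fixation. Count per tubulin-positive area at matched distances in independent cultures.

It follows that L ≈ A − B and C/L ≈ (S − B)/(A − B). Calculating A − S would remove a contribution that A never contained. If the ratio is large, shorten the pulse and measure again. Crossover is sparsely documented and its route is unknown, so C must be measured for this target.

The laboratory should wait for these measurements. If A reproducibly exceeds B with clean cell bodies, the mouse's premise is supported, more firmly if A also exceeds S. If only S exceeds B, crossover could explain the original images, and they do not justify the mouse.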